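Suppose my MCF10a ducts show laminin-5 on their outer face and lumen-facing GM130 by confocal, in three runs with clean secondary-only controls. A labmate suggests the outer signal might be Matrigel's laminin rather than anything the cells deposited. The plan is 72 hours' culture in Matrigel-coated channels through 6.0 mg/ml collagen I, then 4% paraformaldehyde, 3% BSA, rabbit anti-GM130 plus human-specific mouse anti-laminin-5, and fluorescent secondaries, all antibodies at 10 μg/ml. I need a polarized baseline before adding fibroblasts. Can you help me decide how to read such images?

Let's draw the layers: collagen outside, then the Matrigel coat, the cells and the lumen. The coat sits just where deposited basement membrane would, so location alone can't answer your labmate. For Matrigel to produce that signal, though, our antibody would have to recognize it. Matrigel's laminin is mouse and predominantly laminin-111, whereas we are staining human laminin-5, or laminin-332, which has different chains. We would need substantial cross-reaction across both species and isoform from a human-specific antibody. That is unlikely, and MCF10a cells readily deposit laminin-5 themselves.

Could the anti-mouse secondary instead be binding something in the mouse-derived coat? That would appear in our secondary-only controls, which are clean. Those controls don't test the primary, but its specificity covers that point. A coated, cell-free channel would demonstrate it directly, though our reading needn't wait for one.

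Now we move inside the cells. GM130 requires antibody access, and no permeabilization step is listed, so we should record whatever the working protocol uses. Poor access would give weak or patchy staining, however, and would not create a consistent Golgi signal on the luminal side. That orientation gives us evidence of polarity independent of the coating.

We can read these images as polarized ducts, with cell-derived laminin-5 at the basal face and the Golgi oriented apically toward the lumen. That is a sound 72-hour baseline for adding fibroblasts. We should keep staining and imaging settings the same, then compare laminin-5 continuity and the fraction of cells with lumen-facing GM130.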